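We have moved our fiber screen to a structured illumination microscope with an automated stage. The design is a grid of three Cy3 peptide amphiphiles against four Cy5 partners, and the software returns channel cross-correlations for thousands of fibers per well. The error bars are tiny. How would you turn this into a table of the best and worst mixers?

First run the grid again with the dyes reversed. Labels can change the assemblies themselves, shifting the correlation's mean and distribution even at 5 mol%, well away from the β-sheet region. Sharper optics and larger counts cannot correct that, and it needn't cancel between wells. Compare the grids without averaging them. If reversal reorders pairs or rivals the gaps between them, drop the image ranking. Build a qualitative table from unlabeled blends, placing highest those that show both nonadditive circular dichroism and converging hydrogen/deuterium exchange kinetics for their two monomers.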